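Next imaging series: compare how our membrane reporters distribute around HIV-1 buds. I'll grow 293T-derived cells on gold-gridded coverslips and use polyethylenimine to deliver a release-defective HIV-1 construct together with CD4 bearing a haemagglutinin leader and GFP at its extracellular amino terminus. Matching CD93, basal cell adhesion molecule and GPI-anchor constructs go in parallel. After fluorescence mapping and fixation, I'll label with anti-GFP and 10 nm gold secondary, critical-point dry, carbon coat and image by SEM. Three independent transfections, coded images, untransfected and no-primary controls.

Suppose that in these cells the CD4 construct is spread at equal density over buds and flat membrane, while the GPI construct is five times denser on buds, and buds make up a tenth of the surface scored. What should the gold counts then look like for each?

I'll start with where the molecules are. At equal density, buds holding a tenth of the surface hold a tenth of the CD4. For the GPI construct, buds contribute 5 × 0.1 against 0.9 for flat membrane, so they hold 0.5/1.4, or about 36%.

Could the gold run out of room and flatten that difference? A 10 nm particle with its antibodies occupies a patch roughly 25 nm across, giving a ceiling of roughly 1,000 to 2,000 particles per square micrometre. A reporter at a few hundred copies per square micrometre, labelled at perhaps 10%, gives about 30 particles on flat membrane and 150 on buds over that same area. Those are rough figures, but labelling would need to be several times denser before crowding mattered much. I'd only suspect it in the brightest cells, which the fluorescence map lets me identify.

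I also wonder about geometry. A bud about 130 nm across has roughly 0.05 square micrometres of surface, some hidden from view. Treating a dome as a flat disc could inflate its apparent density about twofold. Here I take the stated tenth as the actual visible membrane area, so the arithmetic holds provided I score it that way.

The GFP might make CD4 behave differently from the native protein, but that cannot change this prediction, because the stated distribution already belongs to the tagged construct, and that is what the antibody detects.

After background subtraction, I therefore expect about 10% of CD4 gold on buds and 90% on flat membrane, a density ratio of one. For the GPI construct, I expect about 36% on buds and 64% on flat membrane, a density ratio near five. Per thousand particles, that is roughly 100 versus 900 and 360 versus 640. Individual buds will carry only a few particles, and most GPI gold will still lie off the buds despite its enrichment.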